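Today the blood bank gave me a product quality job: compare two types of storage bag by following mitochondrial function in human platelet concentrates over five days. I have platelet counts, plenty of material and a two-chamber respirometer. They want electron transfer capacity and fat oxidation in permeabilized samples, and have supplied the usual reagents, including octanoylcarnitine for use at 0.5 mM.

Most people would uncouple, pile on every fuel and read the end rate. But octanoylcarnitine can suppress uncoupled platelet flux on NADH-linked substrates, and I might blame the bag. Evidence is slim, so I will check stored platelets against a vehicle injection.

My capacity chamber gets pyruvate, malate, glutamate, succinate, ADP and titrated uncoupler, with no octanoylcarnitine. Its coupled neighbor gets ADP plus 0.1 mM malate, followed by octanoylcarnitine and cytochrome c. Whatever respiration those last two additions contribute above the malate reading is my fat oxidation value.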